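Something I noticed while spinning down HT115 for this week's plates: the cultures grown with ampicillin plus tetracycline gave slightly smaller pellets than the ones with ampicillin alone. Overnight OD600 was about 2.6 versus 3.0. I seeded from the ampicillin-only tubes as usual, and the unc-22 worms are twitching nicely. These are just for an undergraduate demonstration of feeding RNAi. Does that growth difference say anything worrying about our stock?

No, that difference is normal, and your stock sounds fine. Tetracycline slows even resistant bacteria a little, because resistance works by pumping the drug out, which has a cost and doesn't remove all of it. Growth to 2.6 in both antibiotics is what you'd expect from HT115 carrying the plasmid, and the twitching shows that the bacteria are delivering effective dsRNA.

Keep seeding from the ampicillin-only cultures. It's common practice to use tetracycline when streaking from the freezer and leave it out of the feeding cultures and plates, where it can weaken the RNAi.

For the demonstration, put an empty vector plate beside the unc-22 one, since students spot twitching much faster when they have normal movement to compare it with.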